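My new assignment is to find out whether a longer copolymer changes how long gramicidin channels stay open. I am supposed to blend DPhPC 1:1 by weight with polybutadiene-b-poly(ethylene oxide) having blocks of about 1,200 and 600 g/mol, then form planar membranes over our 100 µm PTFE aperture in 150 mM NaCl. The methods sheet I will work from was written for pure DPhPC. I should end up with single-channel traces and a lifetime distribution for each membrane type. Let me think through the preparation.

The detail that stands out is that a sheet written for pure lipid will be choosing the aperture oil for a hybrid. If it specifies 1:1 hexadecane/silicone oil at 2% v/v in pentane, I have reason to expect trouble. DPhPC seals with that, but its 1:1 blend with the shorter 650/350 g/mol copolymer leaks. That blend seals with 4% hexadecane alone, on apertures near 100 µm in 150 mM NaCl at pH 7.5. The same is not established for my longer chains, so hexadecane alone is my first candidate, and I need to test it. An unstable leak would bury gramicidin's small steps, and I might reject the polymer unfairly.

1. I will start with films and chambers free of silicone residue. It may be unnecessary, but it is easy, and a tight DPhPC membrane would not reveal contamination.
2. Several films will each get one drop of 4% v/v hexadecane in pentane. Several others will get the mixture, in a separate chamber.
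3. After about two minutes of drying, I will form membranes from the blend at 5 mg/mL in pentane.
4. With no gramicidin present, I will measure leak, aiming below about 10 pA at 100 mV. I will also read capacitance, since a blob of oil could pass for an excellent seal.

If both pretreatments seal, I can use either. If hexadecane alone leaks, I will repeat it with a new film and a cleaned chamber, running DPhPC as a control. If only the mixture leaks, I will drop it. That outcome would not tell me whether silicone was harmful or hexadecane too scarce, a question that is also open for the shorter polymer, but I do not need the answer to proceed.

I will mix the 4% solution first and, provided it passes, use it for both membrane types in the lifetime measurements.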